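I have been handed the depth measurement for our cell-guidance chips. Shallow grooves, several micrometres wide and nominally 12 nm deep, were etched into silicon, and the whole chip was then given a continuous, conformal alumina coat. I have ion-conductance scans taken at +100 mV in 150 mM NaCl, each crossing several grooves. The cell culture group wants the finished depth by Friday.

Could the pipette be riding at different distances above ridges and floors? That happens when two surfaces differ in charge, and averaging opposite biases would not rescue it, since the gap narrows with charge of either sign. Here, though, both levels are the same alumina in the same solution. Their gaps are equal and drop out of the step, so I need no correction. I will level each scan on the ridges, exclude the sidewalls, subtract floor height from ridge height, and report the mean depth with its spread across grooves.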